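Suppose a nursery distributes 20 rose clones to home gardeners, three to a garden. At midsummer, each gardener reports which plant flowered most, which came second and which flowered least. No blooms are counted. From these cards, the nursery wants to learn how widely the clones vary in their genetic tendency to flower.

Set replication from the expected ratio of genetic to residual SD, allowing about 30 gardens per clone below two and possibly more than 100 above it. The reason follows from how a card is produced.

Let flowering equal a clone mean m plus independent normal noise of variance one. The difference between two plants then has noise variance two, so clone i beats clone j with probability Φ((mi − mj)/√2), where Φ is the standard normal distribution function. A gap of one reverses about once in four comparisons, but a gap of four reverses only about once in 400. With few gardens, large gaps therefore look alike, and an unbeaten clone has no finite estimate.

Maximizing this Thurstonian likelihood for the full rankings, with one mean fixed at zero, estimates m. Inverting the information matrix gives covariances, summarized as quasi-variances q such that qi + qj approximates Var(mi − mj). Finally, REML fits m = intercept + random clone effect + error, with weights 1/q.

Extreme clones have immense q and barely count, which pulls the genetic SD downward. Removing them also cuts off the tails, so add gardens. The suggested counts come from limited simulations and should be checked by simulating the intended design.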